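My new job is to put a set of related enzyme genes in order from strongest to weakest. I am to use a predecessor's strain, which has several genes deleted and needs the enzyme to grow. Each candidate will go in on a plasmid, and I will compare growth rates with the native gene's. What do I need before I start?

Matching the native gene means little if the strain holds everything back. That happens with pyruvate decarboxylases in one yeast host, and I need to find out whether mine behaves similarly. I'll first grow replicates in assay medium of the wild-type parent and my strain with empty vector, the native gene or a weak working enzyme. If native rescue recovers most of the parent's rate and plainly beats the weak one, I'll screen. If it's borderline, I'll confirm with assays. If the rescues tie, I'll get my order from activities in extracts.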